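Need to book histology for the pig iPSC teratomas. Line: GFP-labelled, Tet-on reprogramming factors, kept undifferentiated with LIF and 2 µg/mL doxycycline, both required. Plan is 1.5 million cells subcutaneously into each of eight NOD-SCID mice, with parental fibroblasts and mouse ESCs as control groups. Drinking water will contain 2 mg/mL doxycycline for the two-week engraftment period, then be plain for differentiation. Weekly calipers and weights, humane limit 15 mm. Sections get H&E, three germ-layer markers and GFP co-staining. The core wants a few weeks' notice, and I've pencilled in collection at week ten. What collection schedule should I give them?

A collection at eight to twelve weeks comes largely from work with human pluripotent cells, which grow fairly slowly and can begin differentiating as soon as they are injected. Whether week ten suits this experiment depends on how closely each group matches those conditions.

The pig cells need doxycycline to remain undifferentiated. They therefore differ from cells that sustain their own growth, and plain water at week two removes their support while the graft may still be tiny. Whether it would then enlarge as it differentiates or dwindle cannot be settled on paper. The limited experimental findings suggest that even established grafts of this kind can lose most of their volume within a week of withdrawal, by which time three germ-layer markers can be detectable. Reaching about 10 mm can take around seven weeks of induction, again an empirical figure that this line may not share.

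Let size set the schedule. Continue 2 mg/mL doxycycline until each tumour approaches that working size, then collect after one week on plain water. Measure daily during that week to reveal any regression, and collect early if the diameter halves. The core should expect pig grafts from about week eight, with dates updated from the growth curves and fibroblast sites accompanying the last graft. Mouse ESC tumours grow quickly and will probably need collecting and embedding around weeks three to five, before reaching 15 mm.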